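Cell fractionation is meant to show how much of a protein sits on chromatin. I've been reading that YAP1, a loosely attached gene regulator, slips off during lysis and washing and so appears mostly soluble. Histones hold tight, so the control looks fine. Crosslinking before lysis preserves the association.

My general note is that the survival of a sturdy component tells me little about a delicate one.

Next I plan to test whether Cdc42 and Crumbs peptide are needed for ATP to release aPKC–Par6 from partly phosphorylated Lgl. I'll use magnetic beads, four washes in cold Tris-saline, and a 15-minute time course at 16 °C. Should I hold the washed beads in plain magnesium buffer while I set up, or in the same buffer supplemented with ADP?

I too would be trusting a washed sample because its firmest parts remain. The three proteins are my histones, and my YAP1 is probably the ADP left in the kinase after catalysis. The twist is that this loss would raise my signal: an empty pocket admits ATP without help. I'd see fast release and wrongly call the regulators unnecessary.

Crosslinking won't do, since my complex must remain free to separate. I need to put the ADP back, so I'll use the supplemented buffer, with 10 µM ADP and 10 mM MgCl₂. I'll lengthen loading until release by ATP alone falls no further, and keep half the beads unloaded for comparison. Then, with no intervening wash, I'll add buffer, 100 µM ATP, regulators, or both.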